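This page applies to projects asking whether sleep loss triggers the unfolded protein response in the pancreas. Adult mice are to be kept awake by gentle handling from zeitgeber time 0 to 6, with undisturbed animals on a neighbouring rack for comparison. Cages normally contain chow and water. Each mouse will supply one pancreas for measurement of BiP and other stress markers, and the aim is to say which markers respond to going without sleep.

1. **Pilot intake and weight before fixing the groups.** Outcomes vary among laboratories: mice may eat over twice as much, or eat little extra and finish around 5% under their usual weight. Either could masquerade as a sleep effect.

2. **Take readings four days before, the day before and on the day.** Record spillage-corrected intake over the six hours, then weigh. Comparing with baseline averages and controls reveals a possible confound, though not its cause. If neither changes, retain free chow.

3. **If eating increases, match rations or remove everyone's food, leaving water.** Food withdrawal can reverse a pancreatic stress-marker response. Reweigh, because equal intake can conceal a deficit.

4. **If weight drops, try fasted sleepers alongside fed ones.** Time the fast to produce the same loss, and monitor sleep, which hunger can disrupt. The match is approximate, as water and gut contents also affect weight, and it is not proven to isolate sleep.

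5. **Harvest at hour six to precede rebound feeding.** Handling stress remains a possible cause, but take forward the markers whose response fasting does not copy.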